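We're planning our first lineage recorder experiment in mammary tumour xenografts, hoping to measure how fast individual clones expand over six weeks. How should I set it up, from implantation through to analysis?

I'd use a static barcode to identify each clone and an inducible, sequential recorder such as DNA Typewriter to time its branching. Run a small pilot first, because a recorder that fills up in week one says little about later growth.

1. Build the line with about 10 to 20 recorder copies, ideally readable by single-cell RNA sequencing. Add static barcodes at an MOI of 0.1 to 0.3, using a library much larger than the founder number. Limit expansion before implanting, so founders rarely share barcodes.

2. Pilot induction in mice, harvesting two or three at weeks one, three and six. Aim for steady editing with sites still free at the end, and check for silencing and slowed growth.

3. Implant about 100,000 to 500,000 cells in 50 µl of 50% Matrigel into the fourth fat pad of female NSG mice, adjusting for your line. ER-positive lines usually need oestrogen. Freeze an input sample and start induction at implantation.

4. Use six to eight mice per group as a starting point, measuring tumours twice weekly and observing your humane endpoints.

5. At harvest, weigh and dissociate the whole tumour, since clones grow in patches. Estimate total tumour cells, allowing for dissociation losses. Sequence bulk barcodes for clone sizes, and profile about 10,000 sorted human cells per tumour.

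6. Filter doublets, distinguish dropout from unedited sites, and build trees for clones with roughly 50 or more cells. Fit birth-death models in BEAST 2 with SciPhy, setting the origin to 42 days. Infer topology and dates together, since re-dating a fixed clustering tree can inflate growth. Fixing the sampling fraction may also bias growth, so estimate it and compare with a run fixing it at cells analysed over estimated clone size.

7. Report net growth with intervals, since division and death are harder to separate. These models are less certain in tumours, so check that the rates imply plausible doubling times and roughly your measured clone sizes. Treat mice as the replicates, and remember that trees favour the successful clones.

If you only need average expansion over six weeks, static barcodes and total cell counts are much cheaper. The recorder earns its place when you want to know when clones sped up or slowed down.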